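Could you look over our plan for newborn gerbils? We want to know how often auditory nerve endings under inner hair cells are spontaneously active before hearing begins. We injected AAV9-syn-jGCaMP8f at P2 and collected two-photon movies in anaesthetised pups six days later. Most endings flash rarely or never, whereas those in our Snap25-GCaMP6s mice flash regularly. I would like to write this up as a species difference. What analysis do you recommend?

A nerve ending is so small that its weaker calcium transients clear the noise only if it holds plenty of indicator. Six days of viral expression may supply too little, however good the sensor. In mouse pups, this route can yield roughly a tenth of the transgenic event rate, so labelling alone could produce your species difference.

1. Inject wild-type mice using the gerbil protocol, and compare them with your transgenics at matched age and imaging settings. Take the mouse baseline from the transgenics.
2. Record every field for five minutes or longer, and apply identical peak criteria throughout.
3. In both species, plot each ending's rate against its live resting brightness and noise. Quiet endings clustering at the dim end suggest missed events. Antibody staining cannot replace this check.
4. Present the gerbil rates as lower bounds, and hold back the species claim until you can show adequate sensitivity.

Weak expression is the likely explanation in mice, but it has not been isolated, and gerbils may express the vector differently.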